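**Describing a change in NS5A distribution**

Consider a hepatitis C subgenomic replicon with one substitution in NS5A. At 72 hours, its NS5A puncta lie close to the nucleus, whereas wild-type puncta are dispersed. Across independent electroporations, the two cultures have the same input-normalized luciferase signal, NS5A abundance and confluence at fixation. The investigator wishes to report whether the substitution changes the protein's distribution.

Most investigators would compare the mutant directly with wild type, and here that is correct. When a mutant replicates poorly, the deficit itself may alter staining, which calls for equally impaired, unrelated replicon controls, with plasmid expression only as a complement. This mutant has normal replication and protein levels, so wild type already provides the match.

Measure each punctum's shortest distance to the nuclear outline in randomly selected positive cells, summarize by cell and compare across experiments. Because localization findings vary between laboratories, confirm the shift in each repeat, then report it.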